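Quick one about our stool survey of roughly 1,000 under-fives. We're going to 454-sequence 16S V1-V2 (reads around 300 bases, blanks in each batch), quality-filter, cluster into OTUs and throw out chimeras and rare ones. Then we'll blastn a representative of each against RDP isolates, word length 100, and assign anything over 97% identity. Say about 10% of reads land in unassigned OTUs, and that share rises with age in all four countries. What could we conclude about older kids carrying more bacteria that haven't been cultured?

Let's follow one bacterium's 16S molecule. Once the stool is frozen or lysed, it no longer matters whether the cell survives, so an oxygen-sensitive anaerobe still gets counted. Its sequence is copied, read with perhaps an error or two, and clustered. Then its representative needs 100 consecutive bases matching an isolate exactly before BLAST will even align it.

Could a known organism fail there? With two differences in 300 bases, we are essentially guaranteed a long enough stretch, and with three we nearly always have one. With six to eight scattered differences, we could miss roughly half, although differences tend to bunch in the variable loops, leaving longer clean runs. So the losses fall mainly on sequences already near our 97% boundary. Abundant cultured species should usually match some isolate at 99% or better, especially as representatives tend to be cleaner than individual reads. To create the whole trend, borderline matches would have to supply most of the age-related increase in all four countries. Some inflation of the 10% is plausible, but that is unlikely, and rerunning the unassigned representatives with a short word would cheaply measure it.

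We should also ask what the molecule is being compared with. An organism may have been grown without its V1-V2 sequence reaching RDP, so unassigned is an imperfect proxy for uncultured. Still, the direction makes sense. Infants are dominated by well-studied bifidobacteria, enterobacteria and streptococci, while weaning brings in diverse anaerobes that are less well represented among isolates.

So we can conclude that older children carry a larger proportion of bacteria with no close cultured representative in RDP, which reasonably supports a growing uncultured share with age. We should treat the 10% as approximate and specific to this database and search, and describe it as a share of reads, without claiming absolute numbers or that these organisms cannot be cultured.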